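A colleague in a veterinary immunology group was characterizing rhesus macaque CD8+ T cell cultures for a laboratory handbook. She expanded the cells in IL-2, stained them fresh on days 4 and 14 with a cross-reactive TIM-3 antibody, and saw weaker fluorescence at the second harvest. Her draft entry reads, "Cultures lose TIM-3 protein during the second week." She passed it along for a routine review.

Most people would first repeat the stain with more animals, but that would only measure the cell exterior more precisely. In comparable human cultures, late cells can house so much TIM-3 internally that surface and total levels move in opposite directions. That evidence is slim and may not extend to macaques, but her data cannot exclude it.

She should divide each harvest after CD8 and fixable viability staining. Both samples need saturating anti-TIM-3 on ice, then washing, fixation, permeabilization and a serum block. One is stained again with the same conjugate to capture total protein, while the surface sample receives buffer. After washing and acquisition, she should subtract matched fluorescence-minus-one medians and compute separate surface and total fold changes for each animal.

The procedure needs checking in this species. She should confirm that the epitope survives, titrate the second stain on TIM-3-negative cells, and immunoblot whole-cell lysates with a macaque-reactive antibody. Her sentence stands if total protein also drops. Until then, it should say only that surface TIM-3 declines.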